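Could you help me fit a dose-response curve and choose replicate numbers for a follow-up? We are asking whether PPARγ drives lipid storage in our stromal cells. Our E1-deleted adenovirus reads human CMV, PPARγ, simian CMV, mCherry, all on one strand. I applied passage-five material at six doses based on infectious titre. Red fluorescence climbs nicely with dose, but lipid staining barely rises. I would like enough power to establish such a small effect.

Find out how much PPARγ you delivered before fitting anything. Human and simian CMV can recombine during vector expansion despite being only about 61% identical. A few passages can leave mostly genomes with one hybrid promoter and mCherry, which would explain red cells with little response. This pairing has not been widely characterised, so check directly.

1. Cut DNA from the purified lot you used, and from its parent plasmid, to release the PPARγ fragment. Look for its depletion relative to backbone bands and for the predicted deletion band.
2. Measure PPARγ and backbone copies by digital PCR. Divide the viral PPARγ/backbone ratio by the plasmid ratio. Multiplying each nominal dose by this fraction estimates a ceiling on the intact dose.
3. If loss is substantial, replace simian CMV with EF1α and use different polyadenylation signals. An unrelated promoter is worth some reduction in expression. Verify the new lot at its working passage.
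4. Repeat the pilot with verified vector, and base your curve and replicate numbers on those data. The true effect may be much larger.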